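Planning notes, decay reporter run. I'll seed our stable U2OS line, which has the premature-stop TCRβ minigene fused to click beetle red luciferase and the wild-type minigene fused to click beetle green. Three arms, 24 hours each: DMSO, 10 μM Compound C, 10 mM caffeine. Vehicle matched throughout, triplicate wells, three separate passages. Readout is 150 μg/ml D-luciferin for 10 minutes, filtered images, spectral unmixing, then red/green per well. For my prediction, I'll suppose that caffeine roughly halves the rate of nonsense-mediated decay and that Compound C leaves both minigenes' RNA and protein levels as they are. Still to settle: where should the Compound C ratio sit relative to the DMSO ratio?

If both reporter proteins stay at the same levels, I can only get a different ratio by changing how much light each enzyme makes or how much of each colour reaches the camera.

Could Compound C inhibit the luciferases? It binds ATP sites in kinases, and luciferases use ATP, so that is worth considering. But the red and green click beetle enzymes are nearly identical, use the same substrates and sit in the same cells. Inhibition, lower ATP, reduced luciferin uptake or cell loss should dim both similarly and largely cancel. The few differing residues could allow some selectivity, but mimicking caffeine would require green to lose about half its output relative to red, and I have no reason to expect that.

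Could the drug filter the light? It is yellowish, but absorbs mainly in the ultraviolet and violet, well short of the emissions near 540 and 615 nm. At 10 μM through a few millimetres of medium, I would roughly estimate a loss below one percent. Its fluorescence is irrelevant without excitation light.

So, on my assumptions, I expect the Compound C ratio to sit at the DMSO ratio, about 1.0 after normalisation, even if both raw signals fall. Caffeine should raise the ratio towards roughly twofold, perhaps somewhat less because other RNA turnover continues and the protein takes time to accumulate.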